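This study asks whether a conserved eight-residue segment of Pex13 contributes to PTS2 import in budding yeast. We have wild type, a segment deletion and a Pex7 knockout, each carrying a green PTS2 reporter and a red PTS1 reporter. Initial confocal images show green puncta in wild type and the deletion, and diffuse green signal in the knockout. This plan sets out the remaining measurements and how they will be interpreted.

The primary comparison will be deletion against wild type with Pex7 reduced. Native Pex7 may be plentiful enough to sustain delivery despite failed recycling, and the knockout cannot reveal that reserve.

1. We will prepare both Pex13 genotypes with native and reduced Pex7, retaining both reporters and the knockout control. Reduction will use a tetracycline-responsive riboswitch immediately upstream of the PEX7 start codon.

2. All cultures, including controls, will be induced for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline.

3. We will immunoblot Pex7 through a single C-terminal epitope, after confirming that the tag preserves import. The initial target is a tenfold reduction, matched between genotypes. This starting point rests on limited, mostly qualitative evidence, so we will check wild-type import and weaken repression if it fails.

4. We will compare peroxisome-to-cytosol fluorescence between genotypes for each reporter at each Pex7 level. A PTS2 gap that emerges at low Pex7, with PTS1 unaffected, will indicate a masked contribution. Loss of both will suggest a general defect.

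5. Because depletion cannot separate poor entry from poor recycling, we will also locate Pex7 at native expression. Lysates will be cleared at 2,000g and organelles pelleted at 20,000g. We will compare pellet with total Pex7, immunoprecipitating first if bands are faint. Enrichment in the mutant will suggest failed return, provided it vanishes without Pex18 and Pex21 and largely persists without the PTS1 receptors. Any claim that Pex7 is inside peroxisomes will require protease protection.

If depletion exposes a selective defect, we will report the segment as required when Pex7 is limiting. If it does not, we will state the levels tested alongside the fractionation result. Should only native data be obtained, we will report no detected defect at that level and leave the segment's role open.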